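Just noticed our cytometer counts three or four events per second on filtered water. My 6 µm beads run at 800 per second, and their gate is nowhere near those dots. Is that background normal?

Yes, that's normal. A few events per second on filtered water usually come from electronic noise, tiny bubbles and stray particles, and the number depends heavily on your threshold and detector gain.

Yours is at most 0.5% of the bead rate and falls outside the gate, so it won't affect your results. Just use the gated bead count, rather than total events, in any calculations. If the dots bother you, raise the forward scatter threshold a little, keeping it well below the beads.

Note today's rate and settings as a baseline. If it later climbs substantially, or events start appearing in the bead gate on water, run a cleaning cycle and prime to clear carryover and bubbles.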